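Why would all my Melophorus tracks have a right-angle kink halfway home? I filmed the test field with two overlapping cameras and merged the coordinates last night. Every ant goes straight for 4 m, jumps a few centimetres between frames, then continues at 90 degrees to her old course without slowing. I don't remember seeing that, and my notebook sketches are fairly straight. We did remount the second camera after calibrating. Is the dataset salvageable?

Yes, it should be salvageable. The second camera was almost certainly remounted about 90 degrees from its calibrated orientation, so the old calibration rotates and shifts its half of each track. That explains the kink, the jump and your straight sketches. To confirm, colour the points by camera and see whether the kink falls at the handover.

Keep the originals and redo the merge. If grid marks or pegs are visible in the second camera's footage, use their known ground positions to fit a new homography, which maps pixels to the field. You need at least four points with no three in line, and eight or more spread across the frame are better. Correct lens distortion first. The old lens parameters should hold if zoom and focus were unchanged.

Without markers, use simultaneous positions of ants in the overlap to fit rotation, translation and scale, pooling many tracks. This is less reliable far from the overlap if the tilt changed. If the camera is still in place, simply film a fresh calibration before touching it.

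Avoid rotating by exactly 90 degrees or adjusting until the tracks look straight, since either could bias your results. Validate on points left out of the fit. Any remaining jump along the direction of travel that grows with running speed suggests a timing offset between cameras.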